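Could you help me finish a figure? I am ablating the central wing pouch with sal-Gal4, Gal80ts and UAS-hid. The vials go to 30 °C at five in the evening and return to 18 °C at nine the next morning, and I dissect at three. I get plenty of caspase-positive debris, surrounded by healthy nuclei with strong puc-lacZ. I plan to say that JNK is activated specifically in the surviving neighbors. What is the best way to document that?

Your evening-to-morning shift lasts 16 h, which leaves many cells far into apoptosis by dissection. Such cells lose the reporter, probably through the death process itself, so you could get this picture even if they had activated JNK.

The main change is to shorten the pulse while keeping the recovery. Move the vials to 30 °C at eight in the morning, return them to 18 °C at two, and dissect at eight that evening. Expect less killing and a better chance of seeing labeled dying cells.

Fix some discs at two as well, expecting caspase but little reporter induction, since the reporter takes hours to appear. Shift siblings without hid in parallel. The timing is only a qualitative guide and may differ for your driver, so add recoveries of 12 and 24 h. If death remains extensive and only survivors label, shorten the pulse again.

Also include UAS-GFP and score it separately from caspase. Your apparent neighbors may be cells inside the driver domain that survived their own Hid. If caspase-positive cells label on the new schedule, report JNK activation in both populations.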